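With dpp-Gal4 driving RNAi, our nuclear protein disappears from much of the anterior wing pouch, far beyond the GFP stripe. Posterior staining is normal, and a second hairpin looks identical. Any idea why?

This is most likely persistent knockdown from earlier dpp-Gal4 expression. Cells move out of the stripe as the disc grows, so much of the anterior pouch descends from cells that once expressed Gal4. GFP fades, but silencing can last for several divisions, an effect called shadow RNAi. The posterior is spared because that lineage doesn't cross the compartment boundary, and the second hairpin argues against an off-target effect.

The best test is also the fix. Add tub-Gal80ts, raise larvae at 18°C, and shift to 29°C for 24 to 48 hours before dissection. The loss should narrow toward the stripe. Try both times, since a stable protein clears slowly.

If it stays broad, consider two alternatives:

- Weak Gal4 activity outside the stripe may be enough for RNAi. Anti-GFP staining can reveal it, and ptc-Gal4 with Gal80ts is worth trying instead.
- A non-autonomous effect is less likely, given the normal posterior. Make flip-out RNAi clones and look for loss in unmarked neighbors, using mutant clones if the result is ambiguous.

You can also cross dpp-Gal4 to G-TRACE and check whether its lineage matches your depleted region. Meanwhile, use the posterior compartment as your internal control, since GFP-negative anterior cells can't be assumed to be wild type.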